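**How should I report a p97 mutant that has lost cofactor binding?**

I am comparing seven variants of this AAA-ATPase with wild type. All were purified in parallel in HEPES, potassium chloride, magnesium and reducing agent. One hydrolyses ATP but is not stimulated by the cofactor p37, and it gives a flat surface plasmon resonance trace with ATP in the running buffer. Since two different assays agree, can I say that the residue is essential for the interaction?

**Best answer**

For now, you can say that the variant "did not bind when purified without nucleotide". Your assays used the same material, so anything that happened during purification affects both. An AAA-ATPase mutant can appear unable to bind after one purification and bind after another that includes ADP. A few minutes in ATP does not reliably remove the difference.

Grow fresh cells and divide them before lysis. Process one share with no added nucleotide and the other with 1 mM ADP from lysis to the last column, changing nothing else. Do this for wild type and all seven variants, because your current conditions could also be masking defects.

Quantify by Bradford and equalise ADP carryover. For example, a twentyfold dilution leaves 50 µM, which you should add to the other samples. Repeat the rate and binding measurements against wild type purified the same way, with matching ATP in sample and running buffer.

If either preparation binds, the mutant is capable of binding. If neither does across independent preparations, your claim is stronger. This behaviour is documented for just one enzyme, and p97 already copurifies with ADP, so run a small pilot before remaking the whole panel.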